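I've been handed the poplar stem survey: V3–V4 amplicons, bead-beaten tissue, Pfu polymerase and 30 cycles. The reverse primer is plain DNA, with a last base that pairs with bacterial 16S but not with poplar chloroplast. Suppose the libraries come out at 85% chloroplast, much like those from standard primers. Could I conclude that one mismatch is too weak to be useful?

That assumes the primer being extended is still the primer I bought. Whenever a reaction can correct mispaired ends, a difference placed there on purpose may be erased before it has any effect.

Pfu proofreads, so it could clip my discriminating base and then copy chloroplast normally. I would be rejecting a mismatch that never had a fair test. I can't be sure, since findings vary between labs and grapevine galls offer one unexplained exception.

An intact terminal mismatch can take chloroplast close to zero, so I'll keep mine intact from the beginning. I can use non-proofreading Taq, or put a phosphorothioate bond between the last two bases and move to Q5, which one bond is known to stop. I'll sequence a few extracts beside standard-primer controls and count each organelle separately. If chloroplast stays high, I'll recheck the alignment, protection and enzyme before judging the design.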